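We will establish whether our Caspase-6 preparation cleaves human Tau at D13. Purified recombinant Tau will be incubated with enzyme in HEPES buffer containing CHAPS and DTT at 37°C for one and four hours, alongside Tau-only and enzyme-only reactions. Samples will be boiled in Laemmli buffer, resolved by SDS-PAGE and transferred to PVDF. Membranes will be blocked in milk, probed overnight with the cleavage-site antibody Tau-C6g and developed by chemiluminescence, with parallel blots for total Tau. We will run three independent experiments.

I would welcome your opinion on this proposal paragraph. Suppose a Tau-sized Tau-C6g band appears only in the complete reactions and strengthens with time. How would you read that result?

Let's start with where the product should run. Cutting after D13 removes roughly 1.5 kDa from a protein that already migrates anomalously, so the large fragment could be hard to distinguish from intact Tau. A Tau-sized band is therefore what we expect, and the identification comes from the antibody recognizing the newly exposed end.

Could the antibody simply be seeing intact Tau? The Tau-only reaction contains the same substrate, so cross-reactivity should appear there too, as should fragments already present or generated by a protease in the Tau stock. Could it be seeing Caspase-6, which processes itself and creates new ends of its own? Those subunits are much smaller, and the enzyme-only lane covers both them and any larger contaminant. Unequal loading or transfer might alter intensity, but would hardly produce a band confined to complete reactions that also grows with time, and the total Tau blots check the input.

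What remains is something that arises only when enzyme and substrate meet. Caspase-6 can also cut near Tau's C-terminus, so the band may include molecules trimmed at both ends. That does not undermine cleavage at D13, and those other ends have different sequences that a D13 cleavage-site antibody is unlikely to recognize. A contaminating protease in the enzyme stock is conceivable, but cutting after this aspartate fits caspase chemistry, and the stated question concerns the preparation anyway. Finally, the two antibodies have different sensitivities, so comparing their signals would not give the fraction cleaved, but we are not asking for that.

We can read the result, with good confidence, as showing that the Caspase-6 preparation cleaves recombinant human Tau at D13 in vitro, with product accumulating between one and four hours. The risk of a misleading positive looks low with these controls, so go ahead as planned.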